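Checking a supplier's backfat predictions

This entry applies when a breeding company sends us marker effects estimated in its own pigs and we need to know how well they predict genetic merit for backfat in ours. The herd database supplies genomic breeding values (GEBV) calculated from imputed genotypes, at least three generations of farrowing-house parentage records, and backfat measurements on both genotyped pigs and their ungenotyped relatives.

Imputed genotypes and barn-recorded parentage contain errors, so a theoretically fully heritable GEBV may show a heritability far below one.

1. Fit GEBV as mean + animal + residual by pedigree REML. Low heritability calls for checking identities, parents and imputation.
2. Add backfat as a second trait and estimate both residual variances, keeping noise out of the genetic variance.
3. Estimate the residual covariance, because pedigree errors can affect both records of one pig.
4. Report the genetic correlation as accuracy, alongside GEBV heritability and standard errors.
5. Compare a fit with no GEBV residual, since the expected bias rests on theory alone.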